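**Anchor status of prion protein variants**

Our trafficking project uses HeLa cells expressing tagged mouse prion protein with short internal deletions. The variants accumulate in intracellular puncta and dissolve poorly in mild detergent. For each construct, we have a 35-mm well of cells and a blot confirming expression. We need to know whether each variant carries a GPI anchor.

Denature the lysate in 3 M guanidine hydrochloride before the first Triton X-114 separation, and use that separation to remove guanidine before digestion. Otherwise, aggregated protein can stay aqueous and appear unanchored, probably because its lipid is buried.

1. Prepare 2% Triton X-114 for lysis and 0.1% for washing, both in PBS, pH 7.4.
2. Extract each well in 400 µL lysis buffer for 30 minutes on ice. Clear for 2 minutes at 16,000 × g and 4°C. Save some for native separation, so that masking can be seen by comparison.
3. In each of two tubes, combine 120 µL lysate and 120 µL of 6 M guanidine for 45 minutes at room temperature. Treating whole lysate captures molecules that would otherwise be discarded.
4. Add 150 µL lysis buffer and 1,000 µL wash buffer. Do not digest yet, because the remaining 0.5 M guanidine can cause a false negative.
5. Hold at 37°C for 10 minutes, then centrifuge unchilled for 10 minutes at 21,000 × g. Thoroughly remove the aqueous layer, which holds most of the guanidine.
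6. Chill the roughly 50 µL detergent layer with 550 µL wash buffer until clear. This lowers guanidine to about 0.04 M.
7. Give one tube 8 U phosphatidylinositol-specific phospholipase C, and leave both for 2.5 hours at room temperature. Only an enzyme-dependent shift distinguishes an anchor from a transmembrane segment.
8. Separate again. Add 30 µg carrier BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and blot equal proportions.
9. Look mainly for loss from detergent, since cleaved protein binds PVDF poorly. Slightly slower migration also supports cleavage.
10. Probe for an endogenous anchored protein. If it fails to shift too, add another wash and check the enzyme.

These conditions rest on limited evidence, and the enzyme's guanidine threshold is unknown. Report whether an anchor is detected without assigning an anchored fraction.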